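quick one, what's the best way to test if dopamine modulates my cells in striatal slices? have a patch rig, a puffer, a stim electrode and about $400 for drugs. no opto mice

I'd bath apply dopamine during whole-cell current clamp and measure the change in firing to current steps. Assuming these are spiny projection neurons, dopamine often changes excitability with little effect on resting potential.

- Record at about 32 °C with a potassium-based internal containing ATP and GTP. Give 500 ms steps from a consistent membrane potential, tracking rheobase, spike count and input resistance.
- Take 5 to 10 minutes of stable baseline, apply 30 µM dopamine for 5 to 10 minutes, then wash for 15. Go up to 100 µM if needed, since uptake in striatum is strong.
- Make dopamine just before use, protect it from light, and include about 50 µM sodium metabisulfite in all solutions, including baseline.
- Interleave vehicle recordings, since whole-cell drift can look like modulation. Use one cell per slice, and plan on roughly 10 to 15 cells per group from several mice.
- Repeat any effect in 1 to 3 µM SCH 23390 for D1 receptors or 5 to 10 µM sulpiride for D2 receptors.

Buy dopamine and those two antagonists first. Small packs should fit your budget, and anything left can go toward picrotoxin or quinpirole.

The main trap is that D1 and D2 cells can respond in opposite directions and average to nothing, so plot each cell separately. A D1-tdTomato mouse would help a lot if you can borrow one.

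If you care more about synaptic input, stimulate near the corpus callosum every 20 seconds and record paired EPSCs, 50 ms apart, at -70 mV in 50 µM picrotoxin. The puffer is better for fast effects, such as in cholinergic interneurons: try 100 µM dopamine with a vehicle puff control. To test endogenous dopamine, compare local stimulus trains with and without antagonists, bearing in mind that you'll recruit other transmitters too.

If responses are absent or fade, try perforated patch before calling it negative, because whole-cell dialysis can wash out the signaling.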